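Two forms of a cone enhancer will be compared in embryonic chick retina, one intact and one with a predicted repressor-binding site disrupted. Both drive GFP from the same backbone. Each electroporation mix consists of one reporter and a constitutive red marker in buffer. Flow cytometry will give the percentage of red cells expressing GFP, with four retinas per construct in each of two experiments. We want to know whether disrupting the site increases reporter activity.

Testing directly against the control can mislead when one group receives a dominant-negative repressor fusion, which may boost enhancers broadly. Candidates must then outpace an enhancer from an unrelated cell type.

Our mixes contain only reporter and marker, so that source of background is absent and the direct test is appropriate. We will compare log percentages between constructs, blocking by experiment, and report the mutant-to-intact ratio with its confidence interval. An interval above 1, with both experiments agreeing, will show that disrupting the site increases activity.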